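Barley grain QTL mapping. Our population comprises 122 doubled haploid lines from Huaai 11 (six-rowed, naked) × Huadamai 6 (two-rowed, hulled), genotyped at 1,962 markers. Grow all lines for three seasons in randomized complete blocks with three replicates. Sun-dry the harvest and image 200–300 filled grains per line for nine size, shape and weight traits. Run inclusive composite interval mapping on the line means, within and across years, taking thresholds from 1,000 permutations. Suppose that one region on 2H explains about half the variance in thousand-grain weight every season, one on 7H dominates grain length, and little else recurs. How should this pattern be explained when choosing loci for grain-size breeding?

The parents differ at two major morphology genes that lie on these same chromosomes: Vrs1 on 2H controls row type, and Nud on 7H controls hull adherence. Each should segregate about 1:1. Six-rowed lines produce small lateral grains that make up roughly two thirds of the sample, easily enough to explain half the variance in thousand-grain weight. Hulled grains are imaged with the lemma and palea attached, adding roughly a millimetre or more without any longer caryopsis. Both effects would recur every season.

The scarcity of other loci could also mislead. Composite mapping absorbs some major-gene variance through cofactors, but 122 lines give limited power for small effects, particularly those linked to these genes or expressed in only one class.

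The peaks therefore most likely represent row type and hull status, rather than independent grain-size loci. Selecting them would mainly select two-rowed, hulled barley, with heavier grains offset by fewer per spike. Score both characters, confirm that they coincide with the peaks, and remap with both as covariates. Check effects within the four classes, recognising that each has only about 30 lines, and ideally measure dehulled and central grains. Prioritise loci that persist after adjustment within the intended market type.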